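Dear colleague,

A hasty reader of yeast blots would say that DTT provokes less recycling of the endoplasmic reticulum than starvation does. It can provoke more. The assay requires a tag to be cut off in the vacuole, and DTT probably inhibits the cutting.

Likewise, chemotherapy-treated cells given bafilomycin can lose their senescence stain while staying enlarged and keeping their arrest markers. The drug probably cripples the lysosomal enzyme that makes the colour. In each case, the treatment seems to reach into the assay itself.

That brings me to your plan.

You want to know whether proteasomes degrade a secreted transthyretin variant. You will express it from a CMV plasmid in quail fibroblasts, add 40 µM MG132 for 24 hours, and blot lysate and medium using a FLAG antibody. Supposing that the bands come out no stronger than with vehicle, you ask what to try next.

Your assay likewise runs on machinery exposed to the inhibitor, and slowing that machinery would hide a real response. The vulnerable step here is making the protein, where the others involved an enzyme reaction. You could wrongly dismiss the proteasome, and a harsher dose might deepen the error.

In chicken hepatoma cells, long, strong MG132 treatment can reduce a CMV-driven transcript, for reasons unknown, leaving severalfold less protein in cells and medium. For your cells this is only a suspicion, since some systems show increased expression. Settle it by measuring transgene mRNA, with DNase and controls without reverse transcriptase. If both RNA and protein fall, the blot decides nothing about degradation. Step down to 1–10 µM for 2–8 hours, measure turnover by a short chase, and repeat with the more selective epoxomicin.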